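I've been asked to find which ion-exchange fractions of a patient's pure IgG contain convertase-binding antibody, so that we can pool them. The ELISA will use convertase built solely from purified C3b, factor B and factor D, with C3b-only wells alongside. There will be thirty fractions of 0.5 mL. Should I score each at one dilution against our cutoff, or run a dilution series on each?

A bare positive call under one condition makes me pause, because it can conceal a large partial loss caused by something else in the well. That is how nephritic factors get mistyped: an antibody that properdin inhibits can stay above cutoff at 2 µg/mL properdin and be called independent.

For that to happen, though, properdin must be present and I must be drawing a conclusion about its effect. Neither the pure IgG nor the three convertase components supply any. A positive well will just mean that the fraction contains antibody that binds this convertase, which is what I need to know.

One dilution will do. I'll run duplicates, include the starting IgG as a positive control, subtract the C3b-only signal and pool the fractions that clear the cutoff.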